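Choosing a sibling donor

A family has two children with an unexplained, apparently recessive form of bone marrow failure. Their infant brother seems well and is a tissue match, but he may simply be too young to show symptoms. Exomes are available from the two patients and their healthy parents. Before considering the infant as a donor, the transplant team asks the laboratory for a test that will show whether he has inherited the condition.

Start by listing all genes in which both patients share two or more rare heterozygous coding or splice-region variants, because the donor test depends on finding the causal pair. Use parental genotypes afterward, to rank and phase. Software can report a carrier parent as homozygous reference, especially near repeats, so demanding one call from each parent can erase the answer. When a shared variant appears in neither parent, open their alignments. Reads like the patients' support inheritance, whereas sparse reads settle nothing. Confirm the pair and its segregation by Sanger sequencing before testing the infant.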